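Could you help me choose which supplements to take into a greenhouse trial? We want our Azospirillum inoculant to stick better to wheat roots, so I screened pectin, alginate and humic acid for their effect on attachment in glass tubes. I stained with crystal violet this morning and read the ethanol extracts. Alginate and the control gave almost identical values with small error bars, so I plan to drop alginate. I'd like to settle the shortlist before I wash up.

The natural move is to rank those readings, but ethanol can leave more dye behind under one treatment, hiding an increase despite small error bars. Save the tubes. Give every drained tube, controls included, 10% (v/v) acetic acid at the volume you used for ethanol. After an hour, read at 570 nm against acetic acid. Compare both fractions across groups, summing them only after conversion to dye mass with standards in each solvent. If alginate's total exceeds the control's, keep it listed and check cell numbers independently, because matrix also stains.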